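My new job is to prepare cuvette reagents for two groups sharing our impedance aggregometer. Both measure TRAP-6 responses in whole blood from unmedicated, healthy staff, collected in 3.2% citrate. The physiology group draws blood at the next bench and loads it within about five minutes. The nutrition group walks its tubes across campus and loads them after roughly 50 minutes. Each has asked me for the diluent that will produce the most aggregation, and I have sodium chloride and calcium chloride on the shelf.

I must assign the diluent by how long each group's blood waits. Physiology gets 9.0 g/L NaCl alone, and nutrition gets the same saline containing 3 mM CaCl₂.

One calcium bottle for everyone would seem logical, given that citrate chelates calcium. Yet its advantage belongs to blood that has stood for half an hour or so. Straight after collection, TRAP aggregation with calcium falls short by nearly a third, and aggregation in unsupplemented saline is already at full strength, apparently leaving it the higher of the two.

I will label the bottles "TRAP, about 5 minutes" and "30–120 minutes". Both groups will incubate 300 µL each of blood and warm diluent at 37 °C for three minutes, add 20 µL of 1 mM TRAP-6, and take the six-minute area.

This ranking is only thinly supported. I will compare the bottles on divided samples from several donors at five, 30 and 50 minutes, putting a confidence interval on each mean paired difference. The groups must also log delays and keep separate reference values.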